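A fish breeder would hardly expect harm from measuring semen before diluting it. In Senegalese sole, however, those few minutes reduce sperm motility, probably because contaminating urine sets the cells off prematurely. Drawing the semen directly into storage solution limits the damage.

Likewise, a structural biologist may separate a protein's paired form from its single form and refrigerate it for later. Over several days the mixture can return, and crystals no longer grow. Both samples have a useful state that begins to disappear as soon as they are obtained.

**Exercise**

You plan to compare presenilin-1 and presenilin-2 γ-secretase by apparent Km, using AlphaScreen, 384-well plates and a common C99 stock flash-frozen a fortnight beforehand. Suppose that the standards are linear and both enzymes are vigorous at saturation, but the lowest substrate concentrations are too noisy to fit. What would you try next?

**Solution**

One ingredient is prepared well ahead of use, which lets any continuing change build up. The C99 stock is the counterpart of the waiting semen and the refrigerated protein. What it loses, on limited evidence, is reliability at low concentration, while saturating activity survives. Aggregates probably connect the beads, inflating readings most where Aβ is scarcest. Averaging more wells could thus yield a precise but false difference between the enzymes.

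No protective solution is established here, so follow the crystallographer in working straight from the column. Elute, neutralize and quantify new C99, then titrate both enzymes immediately. The linear standards prove nothing about the batch, because synthetic peptide lacks the artifact. Instead, assay several dilutions of the weakest real reactions, and fit Km only when they give the same original concentration.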